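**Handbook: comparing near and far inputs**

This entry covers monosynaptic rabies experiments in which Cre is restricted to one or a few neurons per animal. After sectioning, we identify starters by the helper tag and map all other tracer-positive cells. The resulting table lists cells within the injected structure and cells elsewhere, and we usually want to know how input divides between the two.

Run several no-Cre animals with every cohort, and subtract their count from the local column before taking any ratio. Trace TVA expression without Cre lets tracer directly into tag-negative cells that can be as numerous as one starter's labelled local inputs. Neither split-ATG helpers nor clean pseudotyping eliminates them.

1. **Match batches, doses, coordinates, sampling and survival time.** Labelling builds up, so controls collected early understate it.
2. **Check that controls lack distant labelling.** This justifies leaving the distant count, D, untouched.
3. **Compute (mean L − mean B)/mean D.** L is the local count without starters and B is the control count, so the difference estimates local transsynaptic labelling.
4. **Bootstrap animals in both groups, without taking logs.** Both groups contribute uncertainty, and corrected counts can be zero or negative.
5. **Repeat per brain with the largest B.** Background varies between injections. Retain brains at or below this value, marked as locally indistinguishable from background.
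6. **Publish raw, control and corrected figures, claiming only what withstands subtraction.** Leave some margin, because a few controls cannot set a strict ceiling.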